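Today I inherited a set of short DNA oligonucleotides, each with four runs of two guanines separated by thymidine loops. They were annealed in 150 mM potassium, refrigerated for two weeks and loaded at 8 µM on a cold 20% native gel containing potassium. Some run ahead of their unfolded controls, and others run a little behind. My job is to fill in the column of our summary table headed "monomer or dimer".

My first impulse is to write "dimer" beside every slow band. But loop topology alone can move a monomer that far. A chair with three anticlockwise lateral loops runs just behind unfolded DNA, where multimers also run. Those rows stay unassigned until I have other evidence.

I need imino proton spectra most. Eight peaks with several above 12.0 ppm would indicate a two-tetrad monomer, while signals mostly below 11.7 ppm would indicate a multimer. I cannot just count peaks, since symmetric dimers also give eight. Next I will move each sample into D2O, where these monomers lose their imino signals immediately and multimers keep some overnight.

I also have to connect the NMR tube to the gel, because a multimer seen at 400 µM may be negligible at 8 µM. I will dilute DNA and potassium tenfold, separately, and assign peaks that gain relative intensity to monomers. Then I will heat and cool near 8 µM at 0.2°C per minute, watching 295 nm. Hysteresis would point to multimers, although its absence would only support a monomer. Each table entry will carry its concentration and evidence.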